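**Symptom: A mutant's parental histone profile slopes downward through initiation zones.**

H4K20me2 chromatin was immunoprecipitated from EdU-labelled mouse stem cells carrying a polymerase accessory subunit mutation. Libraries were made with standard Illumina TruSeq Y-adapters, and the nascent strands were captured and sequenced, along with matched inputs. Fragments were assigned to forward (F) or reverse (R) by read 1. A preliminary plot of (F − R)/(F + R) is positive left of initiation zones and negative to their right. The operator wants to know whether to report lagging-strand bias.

**Diagnosis.** A SCAR-seq profile comes out upside down when the counted read represents the complement of the nascent strand. That is reported for IDT xGen UDI-UMI adapters, and it also happens when read 2 is counted or the parental strand is sequenced. These libraries have standard TruSeq adapters and were scored by read 1 of nascent DNA. F therefore represents the nascent forward strand, and the usual formula is correct. Negating it would introduce an error.

**Action.** Finish the analysis in the ordinary way, using these settings as a starting point.

1. Count each strand in 1 kb windows for the immunoprecipitate and its input, and convert to counts per million.
2. Smooth each track by averaging over 30 neighbouring windows on each side.
3. Subtract the input from the immunoprecipitate, strand by strand, and replace negative values with zero.
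4. Remove windows in which both strands are below 0.3 counts per million.
5. Calculate **(F − R)/(F + R)** for the remaining windows.
6. Average the scores around initiation zones defined by Okazaki fragment sequencing.
7. Treat the routine control of known bias identically. H4K20me2 should lean strongly towards the leading strand in MCM2-2A cells, or moderately towards the lagging strand in cells lacking POLE4.

**Interpretation.** To the right of an initiation zone, forks mostly travel rightward and the nascent forward strand is the leading strand. Negative scores there mean that the mark is enriched on the lagging strand, as do positive scores on the left. If the finished profile keeps its present shape, report lagging-strand bias.

The score describes only the relative occupancy of the two strands. To say whether histones were redirected to the lagging strand or simply lost from the leading one, measure the parental mark on nascent chromatin by spike-in-normalised ChOR-seq.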